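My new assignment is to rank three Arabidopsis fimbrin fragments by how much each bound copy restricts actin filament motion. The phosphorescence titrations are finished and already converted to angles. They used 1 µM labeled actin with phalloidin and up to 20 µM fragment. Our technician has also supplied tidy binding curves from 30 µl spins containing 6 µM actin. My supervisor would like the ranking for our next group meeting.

Most people would put the technician's Kd and Bmax into the quadratic binding equation and solve for 1 µM actin. That handles depletion, but it assumes these apparent constants hold after dilution. If one fragment really binds half as much as calculated, I would credit it with half its true effect per copy, which could reverse my ranking. There is little evidence on how often this happens, and I cannot assume that only weak binders are affected.

So I will cosediment all three at 1 µM actin, since one passing would not clear the others. I will copy the optical assay's label, phalloidin, buffer and temperature, titrate to 20 µM, and use 180 µl to preserve the amount of actin. Those pellets alone will supply v, the copies bound per protomer. Plotting the predictions over them will expose any mismatch.

Then I can fit θ(v) = θsat − (θsat − θ0)(1 − v)^n and rank by n(θ0 − θsat), listing the maximal restriction and the approximate reach, n, separately. Until then, I will compare only plateaus we actually observed.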